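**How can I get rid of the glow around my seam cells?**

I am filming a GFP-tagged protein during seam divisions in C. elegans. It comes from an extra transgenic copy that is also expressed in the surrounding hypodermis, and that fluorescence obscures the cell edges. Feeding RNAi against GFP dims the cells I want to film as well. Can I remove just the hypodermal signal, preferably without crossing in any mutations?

**Best answer:** Try an intron-spaced GFP hairpin under dpy-7syn1 in your current strain. You might expect systemic RNAi to erase the seam signal too, but this construct can silence the hypodermis without visibly affecting its neighbor. Choose the syn1 variant because ordinary dpy-7 has weak activity in dividing seam cells, the very ones you are filming.

Hairpins do spread in some labs' experiments, and modest seam knockdown remains possible. Before filming, compare both tissues in carriers and non-carrier siblings at your chosen stage, keeping each tissue's exposure as set on the non-carriers.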